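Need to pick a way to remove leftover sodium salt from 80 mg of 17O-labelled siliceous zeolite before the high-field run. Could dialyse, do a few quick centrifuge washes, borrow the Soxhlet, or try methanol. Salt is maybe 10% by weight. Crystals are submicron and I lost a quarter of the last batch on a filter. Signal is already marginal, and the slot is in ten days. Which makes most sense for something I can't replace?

If the salt is inert and unlabelled, leave it, since removal gains only about 10% in signal. Even hydrophobic siliceous zeolites can start losing label to room-temperature water within hours, so avoid dialysis and Soxhlet extraction.

If it must go, use methanol if the salt dissolves in it, but chloride needs several millilitres and sulfate barely dissolves. Otherwise use quick, cold centrifuge washes, which should cost little label.

1. Rehearse on unlabelled material to check recovery. Then wash a small labelled portion and compare 17O signal per milligram of zeolite, since XRD and 29Si NMR won't reveal label loss.
2. In one preweighed tube, vortex with 1.5 mL of ice-cold water and spin at about 15,000 g for five minutes.
3. Pipette off and keep the supernatant, respinning it if cloudy. Wash twice more, as fines settle less readily once the salt goes.
4. Rinse with ethanol and vacuum-dry in the same tube immediately, keeping water contact under an hour.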